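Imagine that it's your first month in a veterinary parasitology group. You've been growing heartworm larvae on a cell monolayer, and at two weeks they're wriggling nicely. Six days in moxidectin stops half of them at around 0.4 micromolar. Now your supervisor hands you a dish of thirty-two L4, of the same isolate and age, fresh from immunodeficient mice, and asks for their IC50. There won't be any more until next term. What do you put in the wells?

Most of you would put 0.4 in the middle and go a few dilutions either way. Six days later, you'd probably be watching thirty-two worms swim.

To see why, put the two kinds under a microscope. The cultured ones are about half as long. Many haven't finished moulting, their tissues are degenerating, and their Wolbachia symbionts have hardly multiplied. Wriggling told you only that they were alive. We think this frailty makes them easy to paralyse, although that hasn't been proved.

So here is the decision that matters most. When your larvae come from a host, go two to three logs above the cultured IC50. With moxidectin, expect the answer in the tens of micromolar.

First, find out what will dissolve in your complete medium, because this drug precipitates readily. You'll be reporting nominal concentrations.

Second, make eight groups of four. One gets vehicle, at the highest solvent level on the plate. One gets 0.4 micromolar, as your link to the old assay. The next five get 3, 10, 30, 60 and 100. The last gets 200 if it stays in solution, and otherwise repeats a high dose.

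Third, run cultured larvae beside them, and write down lengths and moults for both. The evidence behind my advice is sparse, and this is how you check it.

Fourth, count the motionless larvae on day six. Fit the percentage as bottom + (top − bottom) × C/(IC50 + C), where C is the concentration.

Finally, look at your points. Do they cross fifty percent? If they never get there, say that the IC50 lies above your highest usable dose. If they cross but never flatten, say that it's approximate. And a big number doesn't by itself mean resistance, since moxidectin can still work against such larvae inside an animal.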